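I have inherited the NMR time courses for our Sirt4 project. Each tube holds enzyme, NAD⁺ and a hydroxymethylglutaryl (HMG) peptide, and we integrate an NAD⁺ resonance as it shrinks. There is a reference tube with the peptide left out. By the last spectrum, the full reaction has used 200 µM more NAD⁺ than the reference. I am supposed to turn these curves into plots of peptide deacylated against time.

I should measure the peptide itself by LC-MS in a matched reaction, then scale the curves by f = product formed / net NAD⁺ consumed. Watching NAD⁺ disappear has the same weakness as watching nicotinamide appear: HMG peptide drives Sirt4 to hydrolyze cofactor even when the acyl group stays on. My reference tube has no peptide to drive that loss. I'll pencil in f ≈ 0.4, making the endpoint about 80 µM instead of 200. Support for that value is slim, so I'll determine my own at both early and late times.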